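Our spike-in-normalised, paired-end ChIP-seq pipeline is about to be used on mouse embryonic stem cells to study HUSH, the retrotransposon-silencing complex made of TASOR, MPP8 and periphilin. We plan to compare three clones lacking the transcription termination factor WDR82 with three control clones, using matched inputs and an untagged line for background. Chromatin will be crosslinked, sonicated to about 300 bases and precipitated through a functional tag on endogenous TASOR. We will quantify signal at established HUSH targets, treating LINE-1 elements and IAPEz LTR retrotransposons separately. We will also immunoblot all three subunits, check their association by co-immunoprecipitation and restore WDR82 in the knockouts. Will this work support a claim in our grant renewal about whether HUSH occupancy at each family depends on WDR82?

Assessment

LINE-1 and IAPEz copies are highly repetitive, so my first question is whether the reads can be assigned well enough. Paired ends from 300-base fragments will often fail to identify an individual young copy. The claim, however, concerns families. A fragment that matches several IAPEz copies is still recognisably IAPEz and will not be mistaken for LINE-1. Matched inputs account for differences in copy number and recovery, and analysing the families separately prevents a change in one from hiding stability in the other.

Could normalisation conceal a real loss? If TASOR fell at most targets, scaling libraries to equal depth could flatten the difference. The spike-in provides an external reference against which that fall remains visible. WDR82 loss also alters transcription, and heavily transcribed chromatin can precipitate nonspecifically, but the inputs and untagged line give a reasonable basis for distinguishing established target enrichment from background.

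Would less TASOR signal necessarily mean less HUSH on chromatin? The knockout might instead destabilise a subunit or break up the complex. Immunoblotting all three subunits and testing their association address those alternatives directly. The tag is functional and endogenous, so overexpression is not a concern, and TASOR is the scaffold of the complex, making it a sensible reporter. Three clones per genotype, together with restoration of WDR82, should separate a genuine effect from clonal variation or off-target editing.

What if WDR82 acts indirectly? HUSH recruitment involves nascent RNA, so altered termination or transcription could change occupancy without WDR82 physically recruiting the complex. That would still be dependence on WDR82, which is all the proposed claim asserts. Nor must the two families behave alike, since each has its own comparison and its own uncertainty.

Yes, I am reasonably confident that this work can support a family-level statement in the renewal about whether HUSH occupancy depends on WDR82. The controls already cover the plausible competing explanations, and the experiment should proceed as designed.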